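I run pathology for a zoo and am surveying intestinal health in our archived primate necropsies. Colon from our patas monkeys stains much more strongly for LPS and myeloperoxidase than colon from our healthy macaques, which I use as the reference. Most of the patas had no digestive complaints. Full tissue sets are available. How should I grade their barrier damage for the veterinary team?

Your reference animals belong to another species, so stronger staining alone cannot establish damage. Healthy African green monkeys outstain healthy rhesus, even matching some with chronic SIV, while their epithelium stays whole and peripheral nodes hold almost no LPS. Patas may or may not behave similarly, so check. Measure percent positive area in patas without gut disease and grade against that range. Then measure the percentage of epithelial length disrupted on claudin-3 sections and stain axillary nodes for LPS. Diagnose barrier failure when excess staining accompanies breaks and distant spread.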